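Anyone culturing blood stem cells might reasonably take an unloaded delivery particle to be inert. With mouse cells and lipid-protein nanodisks, however, the bare particle can boost cell counts, by a mechanism still unidentified. Without wells of empty disks, that increase is ascribed to whatever they were carrying.

Users of prime editing face a similar accounting error. Just targeting the editor's DNA-nicking component to a reporter can depress its protein, so protein loss against an untargeted control exaggerates how many copies were rewritten. In both fields, the baseline is missing the tool as well as the task. We ask insectary users to bear this in mind with requests like the following.

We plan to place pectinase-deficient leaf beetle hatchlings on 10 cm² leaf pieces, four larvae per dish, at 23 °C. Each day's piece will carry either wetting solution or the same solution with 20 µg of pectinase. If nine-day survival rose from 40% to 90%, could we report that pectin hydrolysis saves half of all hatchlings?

This baseline also drops tool and task together, leaving their contributions inseparable. Hydrolysis corresponds to the cargo's signal or the written edit, and the protein coating to the disk or the targeted enzyme. The result would show that the supplement works, but would overstate how many larvae hydrolysis saves.

Hatchlings that cannot open leaf cells properly are partly rescued by even this trace of free protein, active or not. Nutrition is the probable explanation, though the evidence is narrow. Please book two further groups, one with 20 µg of boiled pectinase, confirmed inactive, and one with 20 µg of serum albumin. Assume about 65% survival for both, and request 60 larvae per group, multiplied by 1 + 3ρ, where ρ is the within-dish correlation. Using a Cox model that accounts for dishes, report albumin against wetting solution as the protein benefit, and active against boiled enzyme as the benefit of hydrolysis.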